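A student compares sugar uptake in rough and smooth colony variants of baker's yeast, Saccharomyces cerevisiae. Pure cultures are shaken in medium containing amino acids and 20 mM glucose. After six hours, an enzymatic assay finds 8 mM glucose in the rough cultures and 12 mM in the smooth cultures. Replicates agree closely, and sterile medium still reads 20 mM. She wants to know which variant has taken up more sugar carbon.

**1. When would glucose disappearance give the wrong answer to such a question?**

It misleads when cells oxidize glucose to gluconate that remains in the medium. Aerated Burkholderia, Pseudomonas and their relatives can leave most of the carbon there for later use, and lacking an annotated glucose dehydrogenase does not exclude this. For those cultures, consumption must come from the decline in glucose plus gluconate and any 2-ketogluconate.

**2. Does that concern apply to these flasks?**

No. The organism is baker's yeast, whose well-established physiology is to import glucose and phosphorylate it. It does not build up an appreciable external gluconate pool under these conditions, so her glucose assay is a suitable measure of uptake.

**3. What should she calculate and conclude?**

She should multiply each glucose loss by six. The rough variant took up 6 × (20 − 8) = 72 mmol of carbon per liter, and the smooth variant took up 48. The rough cultures took up more. These amounts include carbon subsequently released as ethanol or carbon dioxide.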